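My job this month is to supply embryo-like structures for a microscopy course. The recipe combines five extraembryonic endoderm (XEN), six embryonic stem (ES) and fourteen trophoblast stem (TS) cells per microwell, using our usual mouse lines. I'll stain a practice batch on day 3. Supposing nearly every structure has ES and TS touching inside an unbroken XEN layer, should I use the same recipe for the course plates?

The case to worry about is surplus XEN surrounding ES by itself and leaving TS stranded, which can occur at roughly ten XEN per structure. Labs differ in what they see, so our own lines need checking, and the practice stain does that as long as I look at the interior. Here I'm supposing that ES and TS touch under a complete coat almost every time. TS is plainly getting in, and five XEN is enough to cover both. With that result, I'll seed the course plates exactly as written.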